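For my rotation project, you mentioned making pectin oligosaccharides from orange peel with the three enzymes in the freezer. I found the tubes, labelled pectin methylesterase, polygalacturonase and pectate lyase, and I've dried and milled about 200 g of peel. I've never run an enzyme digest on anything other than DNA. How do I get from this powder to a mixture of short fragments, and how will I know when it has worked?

Use the methylesterase and polygalacturonase together, since the first removes methyl groups so the second can cut. Save the lyase, which needs calcium and pH 8.5 and makes unsaturated fragments.

Wash 2 g of powder three times in warm 70% ethanol to remove sugars, dry it, and suspend it in 100 mL of 50 mM sodium acetate, pH 5. Add roughly 1 U/mL methylesterase and 0.1 U/mL polygalacturonase, and shake at 37 °C alongside an enzyme-free control. Sample at 0, 0.5, 1, 2, 4 and 24 hours, boiling for ten minutes and spinning down.

Run supernatants on silica TLC in butanol, acetic acid and water (2:1:1) beside galacturonic acid, staining with orcinol. Success is a ladder below that standard. Mostly monomer means digest less, and no ladder means try more enzyme. Scale up your best time point.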